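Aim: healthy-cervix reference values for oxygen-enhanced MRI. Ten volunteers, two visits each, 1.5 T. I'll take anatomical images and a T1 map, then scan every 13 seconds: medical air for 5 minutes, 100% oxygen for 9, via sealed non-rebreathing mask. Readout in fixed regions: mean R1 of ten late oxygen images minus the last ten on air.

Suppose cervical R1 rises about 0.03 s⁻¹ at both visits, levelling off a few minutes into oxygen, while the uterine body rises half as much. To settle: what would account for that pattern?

The protocol has no return to air, so reversibility is not observed, and any baseline drift enters the oxygen-minus-air difference. Taking native R1 as roughly 0.8 to 1 s⁻¹, the cervical change is only about 3 to 4%, so drift deserves a thought.

To explain this pattern, though, drift would have to rise after the gas switch, flatten a few minutes later, repeat at both visits and be twice as large in the cervix as in the adjacent uterine body. Scanner drift is generally gradual, broadly shared by neighbouring tissues and unrelated to gas timing. A rise to a plateau within minutes is what oxygen wash-in produces. Lasting effects of the gas cannot contaminate the baseline either, since air comes first and the excess oxygen clears within minutes, long before another visit. Neither changes the interpretation.

The rise is accounted for by dissolved molecular oxygen, which is paramagnetic and shortens T1. Arterial haemoglobin is already nearly saturated on air, so 100% oxygen raises dissolved oxygen in plasma and tissue fluid until delivery and consumption reach a new balance, giving the plateau. The smaller uterine response indicates less accumulation of dissolved oxygen there, reflecting its balance of supply, consumption and haemoglobin binding.

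Record about 0.03 s⁻¹ for healthy cervix and 0.015 s⁻¹ for uterine body as the oxygen-enhancement reference values for this 1.5 T protocol, with between-subject spread and between-visit repeatability.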